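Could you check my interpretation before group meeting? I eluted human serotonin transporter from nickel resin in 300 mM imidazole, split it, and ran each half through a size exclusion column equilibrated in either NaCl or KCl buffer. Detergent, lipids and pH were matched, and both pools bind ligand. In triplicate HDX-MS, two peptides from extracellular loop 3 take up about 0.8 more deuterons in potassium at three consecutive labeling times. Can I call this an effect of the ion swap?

A hasty verdict of "imidazole artifact" would throw away a sound comparison. That worry applies when nickel eluate is simply diluted, because imidazole can raise this transporter's exchange in K+ while barely affecting it in Na+, so even equal carryover need not cancel. Your size exclusion step removed it from both pools before labeling.

Go ahead with the usual analysis. Subtract sodium uptake from potassium uptake for each peptide and time. If the differences exceed your replicate-based threshold, report that replacing Na+ with K+ increases loop 3 exchange.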